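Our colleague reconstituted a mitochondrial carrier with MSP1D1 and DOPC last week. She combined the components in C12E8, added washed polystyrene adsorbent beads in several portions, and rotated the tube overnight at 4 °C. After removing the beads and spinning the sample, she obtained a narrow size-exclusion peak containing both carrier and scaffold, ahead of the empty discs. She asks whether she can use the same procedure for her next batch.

She can keep her procedure. Cold assembly becomes a concern when methyl-β-cyclodextrin captures detergent rapidly, because even fluid lipids then form fewer, less uniform discs, probably through sluggish lipid exchange. That situation calls for 10–15 minutes at about 30 °C before chilling. Her detergent was withdrawn gradually by beads overnight, so that concern does not apply, and slow removal in the cold is normal practice. The narrow peak containing both proteins supports her choice. She should pool it, carry out her usual activity check, and prepare the next batch at 4 °C.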